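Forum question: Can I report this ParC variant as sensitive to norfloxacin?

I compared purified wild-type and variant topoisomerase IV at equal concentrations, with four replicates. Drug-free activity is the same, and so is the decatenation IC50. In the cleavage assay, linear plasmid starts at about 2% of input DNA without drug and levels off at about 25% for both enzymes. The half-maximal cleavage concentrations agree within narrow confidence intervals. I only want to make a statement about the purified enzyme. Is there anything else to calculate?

Best answer: Yes, you can report it as sensitive, and you already have what you need. Matching half-maximal concentrations are deceptive when a variant's maximum cleavage has collapsed, because each midpoint is measured against that enzyme's own ceiling. Your enzymes start and finish at the same percentages of input DNA, so both gain about 23 percentage points and that problem is absent. The usual comparison of potencies therefore means what it appears to mean. Give the IC50 and half-maximal cleavage values with their intervals, show the curves, and state that the variant retains wild-type biochemical sensitivity to norfloxacin.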